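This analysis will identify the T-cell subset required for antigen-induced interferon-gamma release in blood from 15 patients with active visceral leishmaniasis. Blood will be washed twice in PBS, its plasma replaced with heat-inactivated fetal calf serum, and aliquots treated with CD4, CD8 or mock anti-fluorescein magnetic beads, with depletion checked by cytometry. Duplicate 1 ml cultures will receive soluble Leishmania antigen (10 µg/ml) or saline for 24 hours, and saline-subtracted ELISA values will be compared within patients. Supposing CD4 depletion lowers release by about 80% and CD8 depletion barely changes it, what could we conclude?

Let's start with what we wash away. Plasma carries complement, antibodies and cytokines, so could losing them hide the response? A recall response needs antigen-presenting cells, memory T cells and antigen. We keep the cells, add plenty of antigen, and the costimulation and cytokines come from the cells during culture. Antibody and complement can modify uptake, but soluble protein is taken up and presented without them. We also wash every aliquot alike, so to mislead us the wash would have to abolish the response or selectively disable one subset. An 80% fall from a clear mock-bead response rules out the first, and there is little reason to expect the second.

Next we ask what else the CD4 beads remove. Human monocytes carry some CD4, so we could be losing presenting cells. But their expression is much lower than that of T cells, and we would probably need to lose most of them to explain this drop, with B cells still there to present. That is unlikely to be the main effect, and we can check monocyte counts in the cytometry we already run.

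Then we consider the antigen. Soluble protein mainly enters the class II pathway, so it tests CD4 cells more efficiently than CD8 cells. This limits what we can say about CD8 cells in infected tissue, but our question is about release in response to this antigen.

So, with both depletions confirmed and mock cultures well above saline, we conclude that CD4 T cells are required for most of the antigen-induced interferon-gamma in these patients' blood, and that CD8 cells are largely dispensable in this assay. CD4 cells are very probably the main producers too, although depletion alone would also count any release they induce from NK cells. The remaining 20% could come from residual CD4 cells or other cell types.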